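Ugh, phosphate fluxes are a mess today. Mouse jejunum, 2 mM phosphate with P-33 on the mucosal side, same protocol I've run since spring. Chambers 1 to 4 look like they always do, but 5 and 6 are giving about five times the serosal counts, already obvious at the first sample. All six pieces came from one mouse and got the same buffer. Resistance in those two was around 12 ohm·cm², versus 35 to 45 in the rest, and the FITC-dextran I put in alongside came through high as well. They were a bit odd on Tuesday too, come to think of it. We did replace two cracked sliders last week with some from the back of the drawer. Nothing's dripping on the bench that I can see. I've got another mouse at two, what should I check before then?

My bet is the replacement sliders, if they went into 5 and 6. Low resistance, high dextran and early counts all indicate a leak, and buffer passing around the tissue edge won't drip on the bench.

Before two, I'd check these in order:

1. Compare the sliders with a good pair. Look for a different aperture or thickness, mismatched halves, bent pins, burrs, warping and hairline cracks. They should close flat, since a gap leaks and a ridge crushes the tissue. Replace any that differ.
2. Inspect the chambers for flattened or missing O-rings, salt crust and incomplete tightening. Clean and reseat them.
3. Mount Parafilm in place of tissue, fill one side with dyed buffer and the other to a lower level with plain buffer, and wait 15 minutes. No dye should cross, and resistance should be off scale. Passing this doesn't exclude a slider that damages tissue.
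4. If either leaks, swap its slider with one from a good chamber and repeat to see whether the fault follows the slider or stays with the chamber.

If the hardware passes, consider whether 5 and 6 are always mounted last, because mouse jejunum deteriorates quickly. Keep the pieces in ice-cold, gassed buffer and mount those two first this afternoon.

Read resistance after 15 to 20 minutes of equilibration, before adding P-33, and replace anything well below your usual 35 to 45 with a spare piece. If they still won't seal, run the four good chambers.

Exclude today's 5 and 6, and check their resistance and dextran in every run since the slider change, including Tuesday's.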